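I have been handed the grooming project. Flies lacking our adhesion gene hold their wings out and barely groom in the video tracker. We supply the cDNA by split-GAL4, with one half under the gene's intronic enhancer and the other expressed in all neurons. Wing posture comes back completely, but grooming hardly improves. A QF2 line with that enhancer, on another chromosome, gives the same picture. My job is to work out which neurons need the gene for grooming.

My first thought is that the enhancer misses some neurons. But both systems put the same piece of the gene's regulatory DNA into the fly. Such a fragment can itself disturb one phenotype, even in a normal animal, and hide its rescue while another is fully restored. Switching activator and chromosome never tested that. Here is what I need to do.

First, I will track flies with a normal gene carrying each enhancer construct, without any effector, at the copy number used for rescue. Background-matched flies without the construct go beside them. I must score grooming itself, since normal wings tell me little about it.

Second, I will compare the constructs. If both depress grooming, the shared fragment is my suspect. Another enhancer in the same vector and site will help exclude the vector.

Third, I will judge the rescued mutants against those construct-only flies as well as wild type. If the construct alone spoils grooming, weak rescue cannot locate the gene's action.

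Fourth, I need a sparse driver from an unrelated locus. I will verify its overlap with our candidate neurons using an endogenous reporter, and check that it is harmless alone.

Fifth, I will run rescue and knockdown with our existing effectors and no copy of the suspect construct. Full rescue plus a knockdown that reproduces the defect would implicate the new driver's cells. I must check which of them express the gene before crediting the overlap.

Sixth, I will review our intersections and subtractions. Even a hemidriver carries the fragment, so if it interferes, those designs are good only for anatomy and posture.

Evidence for this artifact is thin and its mechanism is untested, so my controls must decide. If the construct-only flies groom normally, I will turn to coverage, timing, dose, isoform and background.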